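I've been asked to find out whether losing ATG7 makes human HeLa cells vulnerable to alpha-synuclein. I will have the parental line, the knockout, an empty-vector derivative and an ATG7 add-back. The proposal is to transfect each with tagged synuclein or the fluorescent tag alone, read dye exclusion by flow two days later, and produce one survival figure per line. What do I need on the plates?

Above all, I need wells given only transfection reagent in each of the four lines, so that I can test the tag plasmid before dividing by it. If the tag kills one line, a synuclein-to-tag ratio will erase whatever damage the two plasmids share, and any rescue of that damage by ATG7.

This happens in immortalised SerpinB2-knockout mouse fibroblasts 48 hours after lipofection. Once they carry an empty GFP retroviral vector, mCherry alone is toxic, although the untransduced knockout and the restored line tolerate it. That doesn't tell me how my HeLa cells will behave, but it does mean I can't let the plain knockout stand in for its derivatives.

I'll give each line reagent alone, tag plasmid or synuclein plasmid, with equal DNA amounts for the two constructs. At the final time point I'll save the medium, combine its floating cells with the attached ones, and score dye exclusion across the whole population. I also need similar transfection efficiencies, high enough for a loss to show. A mostly untransfected well would make a harmful tag look safe.

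Then, line by line, I'll calculate tag viability divided by reagent-only viability. A drop will tell me that the control does harm, but not why. Before blaming the protein, I would repeat the comparison with the same amount of an equally pure, matched promoterless plasmid. Harm from the expressing plasmid alone would send me to weaker expression. Harm from both would make the promoterless plasmid my reference for expression toxicity.

I'll fix the rule now. If the tag is harmless in all four lines, I divide by it, since it contains DNA and permits gating on transfected cells. If it hurts even one, I divide both constructs by each line's reagent-only viability and put the tag values beside any ratio.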